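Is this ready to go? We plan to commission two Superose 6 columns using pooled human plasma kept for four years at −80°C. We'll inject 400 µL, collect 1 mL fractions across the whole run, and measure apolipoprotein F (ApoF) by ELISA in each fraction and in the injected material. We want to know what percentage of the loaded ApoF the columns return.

Old material makes me pause, since samples can alter as they sit, much as a trifluoromethyl compound can become a carboxylic acid during weeks of crystallisation. In plasma this old, most of LDL's ApoF will have shifted to a peak near 96 kDa. Anyone wanting the original LDL-bound amount would have to add those two peaks.

That shift misleads only when the answer depends on where ApoF used to be. You're comparing everything that comes out with what goes in, and the protein counts equally wherever it elutes. Go ahead as written: sum concentration times volume over all fractions, and divide by the amount injected.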